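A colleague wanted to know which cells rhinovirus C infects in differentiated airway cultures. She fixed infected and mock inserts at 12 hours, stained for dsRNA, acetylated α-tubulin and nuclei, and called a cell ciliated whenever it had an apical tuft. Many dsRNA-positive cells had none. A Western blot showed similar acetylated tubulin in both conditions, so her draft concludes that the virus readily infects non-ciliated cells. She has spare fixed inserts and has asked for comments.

The conclusion does not yet follow, because infection can remove the feature she used to identify the cells. By 12 hours, acetylated tubulin can leave the apex of a ciliated cell and spread through its cytoplasm while the lineage factor FOXJ1 persists. The total amount of tubulin barely changes, so her blot offers no reassurance. Sharper images would not help, nor would staining for the receptor CDHR3, which itself declines.

I would ask her to use the spare inserts as follows.

1. Stain dsRNA with J2 (IgG2a, 1:1000) and FOXJ1 with 2A5 (IgG1, 1:200). These are both mouse antibodies and need isotype-specific secondaries. Add directly conjugated anti-acetylated tubulin last, and counterstain nuclei.
2. Choose the FOXJ1 cutoff by comparing tufted and untufted cells in the same donor's mock insert.
3. Image the entire depth at steps no larger than 1 µm. Trace each dsRNA signal to its nucleus in orthogonal views, remembering that some signals form a peripheral ring with the nucleus pushed upward.
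4. Call every FOXJ1-positive cell ciliated, tuft or no tuft. This is the change that matters most. Note apical, dispersed or absent tubulin in another column.
5. Call cells with neither feature non-ciliated. Include clearly tufted FOXJ1-negative cells as ciliated with a flag, and list untraceable cells apart.
6. Divide ciliated infected cells by scorable infected cells for each donor, and show her tuft-only fraction alongside.

The supporting evidence covers one genotype and few donors, and other groups' findings are mixed, so she should test this reading herself. Immature cells also express FOXJ1 without cilia. Damage is the likelier explanation if tuftless FOXJ1-positive cells are more common among infected cells than among neighbors or mocks. Numerous tufted infected cells without FOXJ1 would cast doubt on that marker. Her revision should also acknowledge that detached cells go uncounted and that missing staining does not demonstrate shedding of cilia.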